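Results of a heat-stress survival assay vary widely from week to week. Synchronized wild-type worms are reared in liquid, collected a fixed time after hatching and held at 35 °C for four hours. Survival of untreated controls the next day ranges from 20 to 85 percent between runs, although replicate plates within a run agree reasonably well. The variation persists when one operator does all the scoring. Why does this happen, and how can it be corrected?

The likeliest cause is that worms are at different developmental stages in each run. Growth in liquid varies with food, density and temperature, and heat tolerance changes sharply around the start of reproduction. Agreement within runs points to such batch-wide factors, in this order:

1. Stage varies at collection. Collect by morphology, for example 24 hours after mid-L4, and stage 30 animals each run.
2. The heat dose varies, and even half a degree matters. Submerge sealed plates of equal agar volume in a circulating water bath, or leave them unstacked in an unopened incubator.
3. Culture history alters resistance. Standardize worm density, food batch and concentration, rearing temperature and time in L1 arrest. Discard contaminated cultures, and keep parents well fed for three generations.
4. Recovery differs. Always recover at 20 °C and score after the same interval.

To separate these, heat cohorts started 8 to 12 hours apart together, with a temperature logger in a dummy plate, and repeat on three days. Differences between cohorts implicate stage, shifts that track the logger implicate heating, and remaining shifts suggest culture history.

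If variation persists, rear on NGM plates. Then choose an exposure giving about 50 percent survival, and compare treatments with same-run controls, treating run as a block in the analysis.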